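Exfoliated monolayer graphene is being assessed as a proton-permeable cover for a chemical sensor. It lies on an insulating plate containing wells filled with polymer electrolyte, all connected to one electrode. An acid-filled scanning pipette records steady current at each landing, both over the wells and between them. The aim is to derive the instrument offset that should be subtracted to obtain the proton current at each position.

A proton must cross the graphene and then reach the polymer. Approximating these steps as series resistances under a driving voltage V gives

I = b + V / (Rcross + Rpath),

where b is the offset.

Over a well, Rpath is small. On flat support it is effectively infinite, so I = b. Under a wrinkle that reaches a well, a cavity, probably holding water, can make Rpath finite. Strain may also reduce Rcross without any defect.

If a fraction f of supported pixels carries mean channel current c, averaging the entire support gives b + fc. Subtracting that average makes every result too low by fc.

To recover b, choose pixels for which f is zero. Map height and adhesion by AFM after adding the polymer, trace ridges to all nearby wells, including unscanned ones, and average only flat support clear of ridges and rims. Retain current that tracks connected ridges, and examine unconnected current for leakage or damage.

The evidence for such channels is slight and comes from monolayer hBN, so c cannot be predicted for graphene. Test for it by overlaying current on topography, and confirm that the Raman D peak is absent.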